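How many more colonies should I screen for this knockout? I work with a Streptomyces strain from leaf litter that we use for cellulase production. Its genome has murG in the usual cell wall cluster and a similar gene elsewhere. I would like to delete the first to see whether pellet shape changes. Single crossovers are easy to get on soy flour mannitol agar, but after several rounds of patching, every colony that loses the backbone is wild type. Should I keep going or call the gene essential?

Best answer: Change the plates before doing either. In Kitasatospora viridifaciens, a murG deletion can be impossible to recover on routine MYM agar despite a backup enzyme. It can be recovered on high-sucrose L-phase medium (LPMA), and afterwards it grows normally on MYM. Failing to isolate a mutant on a medium therefore does not prove that it cannot live there.

LPMA contains 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, with 25 mM magnesium chloride and 5% horse serum added after autoclaving. Select on it at 30°C, and use it for every restreak and patch, since the second crossover is when the gene disappears. Check marker-resistant, backbone-sensitive colonies by sensitive PCR for leftover murG. Return clean mutants promptly to routine agar, before osmotic stress selects wall-free variants, and confirm hyphal growth before studying pellets.

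This rests on one gene in one species, and your homolog may not be a functional substitute. Run your usual agar alongside, ideally with a dispensable gene knockout as a control.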